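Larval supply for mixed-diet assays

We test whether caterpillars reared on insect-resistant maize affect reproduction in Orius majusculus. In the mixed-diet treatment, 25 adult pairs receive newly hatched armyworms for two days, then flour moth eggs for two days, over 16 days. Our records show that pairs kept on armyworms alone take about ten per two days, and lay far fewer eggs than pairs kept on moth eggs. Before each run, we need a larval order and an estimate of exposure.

Records like these come from bugs that never get a good meal and are always hungry. Egg-fed bugs can largely wait out two days, apparently on reserves, so simply halving the recorded intake can overestimate it threefold.

1. Multiply the armyworm-only intake by 0.3 to allow for this. Expect about three larvae per pair per armyworm period.
2. Multiply 0.3 by the fraction of time on armyworms. Overall intake is about 15% of exclusive feeding, and so is dose if larvae are eaten equally completely.
3. Offer the same surplus in every armyworm treatment, because supply affects intake. At 15 per period, this treatment needs 25 × 4 × 15 = 1,500 larvae.
4. Include each food alone, no prey, and eggs alternating with no prey, to show whether armyworms add nutrition. Start half the alternating pairs on each food to balance order.
5. Pilot several cycles, since the 0.3 rests on little evidence. Count survivors at each change, record bug deaths, and correct for losses using predator-free dishes.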